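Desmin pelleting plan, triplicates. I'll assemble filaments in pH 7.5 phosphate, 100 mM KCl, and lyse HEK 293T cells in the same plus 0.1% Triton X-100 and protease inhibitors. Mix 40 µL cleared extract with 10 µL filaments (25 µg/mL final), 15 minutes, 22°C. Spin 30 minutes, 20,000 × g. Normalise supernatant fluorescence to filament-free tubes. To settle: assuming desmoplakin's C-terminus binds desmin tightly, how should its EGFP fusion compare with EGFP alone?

I'm measuring what disappears from the supernatant, so I need the desmin to stay assembled, reach the pellet and offer enough sites to remove a noticeable share of the fusion.

My first thought is whether the extract could dissolve the filaments, leaving bound desmoplakin in solution. The final Triton concentration is 0.08%, and intermediate filaments are routinely isolated as the material that survives around 1%. The salt and pH remain at assembly conditions. Kinases or proteases could loosen filaments, but they would have to dismantle much of the desmin during a short incubation with diluted ATP and protease inhibitors present. I think that is unlikely.

Next I wonder whether 20,000 × g is enough. A 50 µL sample is only a few millimetres deep, so I roughly estimate that 30 minutes will clear particles of around 100 S and above. Long, entangled filaments should mostly come down, even if some short ones remain.

Then there is capacity. Desmin at 25 µg/mL is about 0.47 µM in monomers, with fewer accessible sites than that. A fusion present at nanomolar to tens of nanomolar levels should be substantially depleted. A very concentrated extract could saturate the filaments and shrink the percentage drop, which diluting it would remedy, but the direction would be the same.

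So I expect the EGFP-desmoplakin C-terminus to pellet with desmin, leaving supernatant fluorescence well below its filament-free value, while EGFP alone stays near 100%. The normalisation accounts for fusion that pellets by itself, and the exact depth of the drop will depend on affinity and the ratio of fusion to sites.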